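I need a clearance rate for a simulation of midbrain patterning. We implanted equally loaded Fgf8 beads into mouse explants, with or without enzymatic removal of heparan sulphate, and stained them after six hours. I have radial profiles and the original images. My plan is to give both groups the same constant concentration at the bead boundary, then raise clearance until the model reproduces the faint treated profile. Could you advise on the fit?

The shared, constant boundary concentration is the assumption to test first. Beads in tissue lacking heparan sulphate can lose around half their Fgf8 signal over a few hours while control beads stay steady. The gradient may even start above control before collapsing. Your fit would assign all of that lost supply to tissue clearance and carry the error into every simulation.

1. Measure a thin band just inside each bead's outer edge in the existing images. If it is saturated, reimage all groups at one shorter exposure.

2. Fix new explants in parallel at one, two, four and six hours, including blank beads. The evidence for depletion is limited to forebrain staining, so you need to find the timing in midbrain.

3. Read every bead edge, then the tissue in 10 µm rings to about 200 µm. Subtract the appropriate blank from each, and scale everything to the earliest controls' mean first ring.

4. Obtain profile areas and inspect residuals from exponential and power-law fits. The latter is log I = a + b log d, with intensity I and distance d from the edge in micrometres. The slope b describes spatial decay and is not a clearance rate.

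5. Analyse bead signal by treatment and time, using two-way ANOVA with confidence intervals. Check whether the intercepts agree, although a only estimates log tissue intensity at 1 µm and cannot stand in for the bead.

6. Compare areas and slopes at times before the beads diverge, and report later depletion. Do not rescale the six-hour profiles by their bead signals, because earlier output helped build them.

7. Use a steady-state equation only for a group whose successive profiles agree.

Constrain the model with the matched times, bearing in mind that separating clearance from diffusion may require an independent measurement. Depletion need not explain the entire difference, but a depleted endpoint alone cannot give you a tissue clearance rate.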